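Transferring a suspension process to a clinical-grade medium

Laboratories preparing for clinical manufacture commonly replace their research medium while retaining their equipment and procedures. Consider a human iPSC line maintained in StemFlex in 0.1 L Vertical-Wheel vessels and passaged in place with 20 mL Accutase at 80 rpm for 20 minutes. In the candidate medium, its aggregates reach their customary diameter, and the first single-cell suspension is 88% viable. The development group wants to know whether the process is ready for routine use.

Readiness depends on what fraction of the grown cells the harvest delivers. A change of medium can turn a nearly complete harvest into one that loses about 30–70%, with viability still in the eighties. Ruptured cells and cells tangled in their DNA never enter the count, and normal aggregate size offers no assurance. Run an expendable vessel beside a StemFlex control, and measure recovery every time.

1. With the wheel suspending all aggregates, usually at 40–60 rpm, remove 3 mL. Write down the volume remaining. This reference is essential and cannot be obtained after digestion.
2. Spin the sample down, add 1 mL Accutase, and hold it at 37°C for 20 minutes. Flick at five-minute intervals and triturate only when time is up. Average three counts and divide by three to obtain the culture concentration.
3. Harvest as planned. Expect uniform cloudiness, and record any strings, surviving clumps, or oddly clear liquid.
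4. Calculate recovery as 100% × (harvest concentration × resuspension volume) / (culture concentration × remaining culture volume).
5. Judge the result against a limit drawn from replicate StemFlex harvests. Investigate a deficit even if there are plenty of cells to continue.

Because tube and vessel receive equal enzyme time, a much better tube yield implicates the fast, low-volume stirring. A shorter digestion may therefore achieve little, while prolonging it to clear clumps may destroy more cells. Compare lower speeds, gentle digestion outside the vessel, and several levels of Pluronic during culture, retaining StemFlex meanwhile.

These remedies are unproven, and medium-dependent shear sensitivity is a working explanation. The evidence is confined to one unadapted, sparsely fed line, so check whether adaptation or extra feeding changes the outcome.

Approve the transfer only after recovery, expansion, and morphology remain steady for at least three vessel-to-vessel passages with the intended harvest. Log cumulative expansion plotted against time should be straight.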